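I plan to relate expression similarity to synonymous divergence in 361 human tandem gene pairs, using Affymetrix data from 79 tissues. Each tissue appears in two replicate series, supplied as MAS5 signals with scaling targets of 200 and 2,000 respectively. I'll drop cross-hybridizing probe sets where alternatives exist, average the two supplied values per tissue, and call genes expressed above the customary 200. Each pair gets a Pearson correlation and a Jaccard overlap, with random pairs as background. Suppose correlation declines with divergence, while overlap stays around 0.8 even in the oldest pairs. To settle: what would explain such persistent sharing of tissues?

Let's start with what the 200 is measured against. A MAS5 signal has no absolute units, since each array is multiplied until its trimmed mean reaches the target. If a gene reads x in our first series, it reads about 10x in the second, and our average is 5.5x. The second series supplies roughly 91% of that value.

Does this cancel because both genes get the same treatment? For Pearson correlation it essentially does, since a common multiplier changes nothing. We lose most of the noise reduction from having two replicates, but that shouldn't create a decline with divergence.

For a fixed cutoff it doesn't cancel. Our averaged arrays have a trimmed mean near 1,100, so a cutoff of 200 equals about 36 on the target-200 scale. MAS5 gives positive signals even for absent transcripts, often in the tens on that scale. We would therefore call much of the background expressed, and two genes called on nearly everywhere must overlap. As a rough guide, independent genes each called in a fraction p of tissues have a Jaccard overlap of p/(2 − p), which is 0.18 at 30% and 0.82 at 90%.

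Could the remaining cross-hybridization do it? That mainly affects young, nearly identical copies, so it is a poor explanation for the oldest pairs.

So the likeliest explanation for the persistent 0.8 is a threshold far too low for the averaged scale, and we can't read it as conserved tissue sharing. We should divide the second series by ten before averaging, check the cutoff against detection calls or known tissue-restricted genes, and recompute. We expect random pairs to show high overlap now, both overlaps to fall after rescaling, and the correlation trend to survive. Only an excess over random pairs matched for expression breadth would call for an explanation such as shared regulatory elements.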